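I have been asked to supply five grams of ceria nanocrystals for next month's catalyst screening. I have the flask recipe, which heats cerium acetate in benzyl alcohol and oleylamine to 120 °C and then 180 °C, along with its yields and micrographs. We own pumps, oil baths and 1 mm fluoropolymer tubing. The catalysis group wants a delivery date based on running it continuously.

Those yields come from flasks, where solids have no channel to block. In tubing, this mixture alone would clog, wrecking any schedule. I will merge precursor at 2 mL/min with water at 1.5 mL/min before heating, leave the outlet open behind a hood shield, and let the water boil. Steam apparently sweeps the reacting droplets through, so I will omit the back-pressure regulator. I can expect roughly twenty times the flask's production rate, with uniform but larger crystals. Long-term fouling is unknown, so I will weigh timed fractions before promising a date.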